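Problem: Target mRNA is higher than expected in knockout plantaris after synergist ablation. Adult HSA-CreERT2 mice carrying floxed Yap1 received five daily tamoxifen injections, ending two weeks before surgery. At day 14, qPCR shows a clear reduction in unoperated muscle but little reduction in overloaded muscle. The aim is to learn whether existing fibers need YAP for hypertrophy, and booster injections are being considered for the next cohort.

Likely cause: Progenitors, newly fused nuclei and infiltrating cells all carry intact alleles. The reduction in unoperated muscle shows that Cre worked.

Remedy: Keep the schedule and omit the boosters. This driver is dependably fiber-specific only while satellite cells rest. Their differentiating progeny activate its promoter, so postoperative tamoxifen may delete Yap1 there too, probably ahead of fusion. Failed fusion can cost over half of fiber growth, weaken Akt signaling and increase fibrosis, mimicking a defect of the fiber itself.

Quantify the restored expression instead.

1. Locate the transcript within fibers by in situ hybridization.
2. Count nuclei per fiber in sham (N0) and overloaded (N1) muscle. With initial recombination efficiency e, the intact fraction is roughly 1 − e × N0/N1.
3. Assess hypertrophy by cross-sectional area, since weight can mislead. Treat unimpaired growth as inconclusive if re-expression is substantial.

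Verification: Support for progenitor deletion is limited and varies between laboratories. Sort myogenic cells, including differentiating ones, on days 3–7, and extend the washout if they show tamoxifen-dependent recombination.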